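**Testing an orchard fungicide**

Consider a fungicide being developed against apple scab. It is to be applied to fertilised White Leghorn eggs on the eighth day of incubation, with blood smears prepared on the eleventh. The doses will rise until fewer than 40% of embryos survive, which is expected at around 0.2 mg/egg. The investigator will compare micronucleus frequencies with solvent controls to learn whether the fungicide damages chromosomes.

Declaring this fungicide negative from unchanged counts could clear a genotoxin. Dying embryos demonstrate exposure, but benzo[a]pyrene goes undetected at strongly toxic day-8 doses, and potassium dichromate is detected only erratically. A day later, eggs tolerate about ten times and twice as much, respectively, and both compounds induce micronuclei. Early toxicity most likely holds the dose too low.

As a working rule, a negative needs retesting whenever strong toxicity appears below about 1 mg/egg. Find the range afresh on day 9, climbing from the day-8 limit to the highest dose that keeps at least 40% of eggs viable. Give a single day-9 application and score coded day-11 smears against solvent controls.

Evidence for this gain is slender and covers only those two compounds in White Leghorns. Confirm that your eggs respond to about 0.3 mg of benzo[a]pyrene on day 9, and calibrate locally if they merely die or fail to respond. With a limit near 0.2 mg/egg, the fungicide must undergo the retest before it is classed as negative.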